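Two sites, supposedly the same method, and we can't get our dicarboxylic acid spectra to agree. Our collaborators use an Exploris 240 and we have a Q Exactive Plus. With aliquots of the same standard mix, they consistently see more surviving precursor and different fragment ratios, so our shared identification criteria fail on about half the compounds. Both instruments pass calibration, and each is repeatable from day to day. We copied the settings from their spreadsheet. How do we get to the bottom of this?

Most likely the same collision energy number is delivering different energies. One site may be using normalised energy (NCE) and the other absolute eV, which differ substantially for small ions. Even matching NCE values don't transfer exactly between these models.

1. Swap raw files and read the embedded methods, since spreadsheets lose units. Compare energy mode, stepping and assumed charge state, which affects the NCE conversion. Correct any mismatch and rerun the mix.
2. Confirm the same precursor ion, isolation width and MS2 scan range. Different low mass limits can change fragment ratios or exclude small fragments altogether.
3. If disagreement remains, run the mix at both sites from 10 to 50 eV in steps of 5, using absolute mode. Plot the surviving precursor fraction against energy for each acid. Curves shifted sideways indicate an energy offset, and you can read equivalent settings straight off their sloping parts.
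4. If precursor survival now matches but fragment ratios don't, compare AGC targets in actual ion counts, since the Exploris uses percentages, and process both datasets identically. What remains probably reflects differences in ion transmission.

If you lower your NCE to match them, check that the spectrum responds. On the Q Exactive HF, lipid mediator spectra often stop changing below about NCE 18, though your Plus and acids may differ. If yours plateau, have your collaborators raise their energy instead.

Should some compounds never converge, keep shared criteria for accurate mass and diagnostic fragments, but judge retention and ion ratios against standards run locally in the same batch.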